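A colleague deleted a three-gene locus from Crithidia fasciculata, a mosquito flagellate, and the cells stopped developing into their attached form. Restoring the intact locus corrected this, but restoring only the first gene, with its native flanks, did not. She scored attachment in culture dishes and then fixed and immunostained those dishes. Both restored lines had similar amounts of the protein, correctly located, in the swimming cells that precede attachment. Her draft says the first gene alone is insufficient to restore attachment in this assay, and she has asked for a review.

Her conclusion stands. A failed rescue becomes hard to interpret when protein is checked in culture but development is scored inside an insect, where a construct can make transcript without detectable protein. Here, attachment and protein were measured in the same dishes, so expression has been established under the conditions that matter. The protein appeared at the right stage and location, at a level matching the intact locus, and that line rescued. She needs no mosquito dissections for this claim. She should report, as drafted, that the gene alone is insufficient in this background and assay.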